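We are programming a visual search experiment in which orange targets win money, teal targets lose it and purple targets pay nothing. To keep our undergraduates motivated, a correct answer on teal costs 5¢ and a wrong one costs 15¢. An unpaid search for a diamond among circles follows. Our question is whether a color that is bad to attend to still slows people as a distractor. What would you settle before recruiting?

Change the payoffs first. For each color, subtract the expected payoff for a miss from that for a correct answer. Teal gives −5 − (−15) = +10¢, so any capture could reflect ordinary reward learning.

Make all errors and timeouts worth zero. Correct teal responses should bring −10¢ with probability 0.8 and +10¢ otherwise, an incentive of −6¢. Mirror that for orange, and leave purple unpaid. Try a $10 balance, 600 trials and an 800 ms deadline, counterbalance the colors, and say only that money can be won or lost.

Although ignoring teal is now optimal, people mostly go on answering, a little less accurately. Compensate by always presenting the color with the fewest correct responses, breaking ties randomly.

At test, confirm that gain distractors slow people more than neutral ones, compare gain with loss directly, and assess loss against neutral with a Bayes factor.

Finally, ask why they won or lost, counting any mention of color as awareness. Deliberate withholding predicts loss capture especially among aware participants, so test the interaction between awareness and distractor condition.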